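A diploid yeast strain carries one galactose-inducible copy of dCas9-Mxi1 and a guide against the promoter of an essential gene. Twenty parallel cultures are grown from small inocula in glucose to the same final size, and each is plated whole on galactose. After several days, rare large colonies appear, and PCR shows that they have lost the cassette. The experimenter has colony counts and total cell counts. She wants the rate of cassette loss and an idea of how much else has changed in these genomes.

The protein here is dCas9, which binds DNA without cutting it. When active Cas9 cuts dispersed repeats, the damage probably drives loss of its own gene, so survivors carry several alterations and spontaneous rates predict them poorly. This strain makes no such breaks, and ordinary fluctuation analysis applies.

Let μ be the probability of loss per division. Growing from a small inoculum to N cells takes about N divisions, so the expected number of losses per culture is m = μN.

Each loss founds a lineage that can grow on galactose. Early losses leave many descendants and late ones leave few, which makes the mean colony count unstable. Use the median count, r. If cells with and without the cassette grow equally well in glucose, the Lea-Coulson relation gives:

r/m − ln(m) = 1.24

Solve numerically for m, then calculate μ = m/N.

Read the colonies as spontaneous escapers. Each should carry the event that removed the cassette, such as mitotic recombination or chromosome loss, with only background changes elsewhere.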